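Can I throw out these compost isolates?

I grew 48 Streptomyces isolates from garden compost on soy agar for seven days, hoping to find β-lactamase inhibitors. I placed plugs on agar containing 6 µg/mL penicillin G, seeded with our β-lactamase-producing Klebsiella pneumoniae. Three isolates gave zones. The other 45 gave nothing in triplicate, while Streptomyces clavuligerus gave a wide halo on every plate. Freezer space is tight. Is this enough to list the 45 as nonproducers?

Most people would repeat the plates, check the control again and discard whatever stays blank. That would only repeat the same blind spot. Penicillin at 6 µg/mL suits strong clavulanic acid producers such as your control. A weak producer probably leaves enough enzyme working to destroy that little penicillin, whereas the same partial inhibition can stop growth at a higher dose. Keep the 45 until you have tested them at 60 µg/mL.

1. Regrow them on soy agar and cut plugs around days 7–8. Add earlier and later samples if you can, because activity can be transient.
2. Pour matched seeded plates at 0, 6 and 60 µg/mL by adding 0, 10 or 100 µL of 60 mg/mL penicillin G per 100 mL of agar. Put every isolate, including your three hits, on all three.
3. After incubation, check that the high-dose lawn is confluent and sterile plugs give no zone. If growth thins, titrate to the highest dose allowing an even lawn. Include a known weak producer if you have one.
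4. Compare the plates. Zones at both penicillin doses, with none at zero, mark a candidate inhibitor. A zone only at 60 suggests a weaker or scarcer one. A zone at zero means an antibiotic, which could mask an inhibitor.
5. Confirm hits by testing whether methanol extracts block nitrocefin hydrolysis by cell-free indicator extract, alongside a solvent control. Ethyl acetate can miss polar inhibitors.
6. Check separately for clavulanic acid by HPLC of imidazole-derivatized aqueous extracts, since a zone does not identify the compound.

Record the remaining blanks as "not detected," with medium, age and doses. The evidence for 60 µg/mL is narrow, so treat it as a starting point. Only the retest will tell you whether any of your 45 were missed.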